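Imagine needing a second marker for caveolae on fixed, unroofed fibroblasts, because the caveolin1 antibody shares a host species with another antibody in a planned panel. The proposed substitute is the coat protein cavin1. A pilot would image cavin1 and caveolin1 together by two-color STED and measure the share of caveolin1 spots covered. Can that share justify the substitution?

An overlap is recorded whenever two signals fall within one small area, whether or not the protein belongs to the structure. A modest share is therefore ambiguous: on these membranes, a caveolar protein and a mainly clathrin-associated one can each reach roughly a fifth.

Cavin1, however, is an established part of the coat and covers nearly every caveolin1 spot. There is no partial overlap to explain. So divide the cavin1-positive caveolin1 spots by all caveolin1 spots, check that your staining gives the expected near-complete coverage, and adopt cavin1 as the marker.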